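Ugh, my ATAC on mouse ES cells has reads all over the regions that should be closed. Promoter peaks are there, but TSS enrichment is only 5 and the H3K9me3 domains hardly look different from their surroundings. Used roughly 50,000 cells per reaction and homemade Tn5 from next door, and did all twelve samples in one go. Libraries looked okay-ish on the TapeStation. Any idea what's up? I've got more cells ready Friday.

My best bet is dead or damaged cells, whose exposed DNA gets tagmented everywhere. On Friday, aim for over 90% viability, wash off floaters and use Omni-ATAC, with three minutes of lysis on ice and 30 minutes of tagmentation at 37°C. If viability is low, sort live cells or pretreat with DNase and wash well.

Next is overlysis while handling twelve tubes. Check whether enrichment falls with processing order, and do four at a time, inspecting the nuclei.

The Tn5 dose could also be off. Try half, normal and double amounts alongside commercial enzyme. Mostly short fragments without a nucleosome ladder suggest excess enzyme or damaged chromatin.

Sequence shallowly first, aiming for enrichment above 10. H3K9me3 domains often look only modestly depleted even in good ATAC, so judge by the TSS score.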